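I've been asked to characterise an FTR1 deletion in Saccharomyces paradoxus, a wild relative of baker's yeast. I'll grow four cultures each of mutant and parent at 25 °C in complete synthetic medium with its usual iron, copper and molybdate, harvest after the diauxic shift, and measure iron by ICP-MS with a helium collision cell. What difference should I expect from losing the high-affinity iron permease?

Argon oxide interference is the familiar worry with iron, but the collision cell deals with that.

What bothers me more is that I'm judging a supply route by the stock of something the cell can't live without. Cells may hold such stocks steady even when supply falters, while substances they don't need are free to drift. Here the stock is iron, and the medium has plenty. I could get two matching numbers and wrongly write that this species hardly uses its permease.

In S. cerevisiae, losing FTR1 can leave iron, copper, cobalt, manganese and zinc statistically unchanged while molybdenum rises by a fifth to twofold. Nobody knows why. The evidence is thin, and under other conditions uptake-impaired mutants do show lower iron or copper. For my species, then, normal iron with high Mo is only a suspicion.

To settle it, I'll confirm that cellular Mo is quantifiable, then pilot the mutant beside an iron-limited parent, using my own harvest time and washes. I'll look for high Mo, low Fe or low Cu. If Mo tracks iron limitation, I'll read a rise in the mutant first as possible iron deficiency, even with normal iron. Mitochondrial dysfunction is the main alternative, so I'll also check for low K and Mn, test growth on glycerol, and see whether extra iron brings Mo back down.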